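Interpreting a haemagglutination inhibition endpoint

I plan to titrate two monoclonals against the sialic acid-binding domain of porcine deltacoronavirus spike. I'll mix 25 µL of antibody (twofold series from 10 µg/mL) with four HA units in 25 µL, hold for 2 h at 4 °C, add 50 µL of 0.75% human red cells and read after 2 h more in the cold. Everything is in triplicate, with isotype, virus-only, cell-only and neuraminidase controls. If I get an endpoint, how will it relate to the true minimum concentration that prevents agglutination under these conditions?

If your endpoint turned out to be misleading despite good controls, I would first look at the virus dose. The virus-only wells show that you added enough to agglutinate, but two or eight HA units could look much like four. A twofold error could move the endpoint by roughly a well. With freshly titrated virus and the same red cell preparation, a larger shift is unlikely, and a back-titration on the plate would check it. Even then, your endpoint would remain valid for the dose actually present.

The other thing the controls cannot see is what happens between dilutions. You will record the lowest tested concentration that completely prevents agglutination. That well has enough antibody and the next, with half as much, does not, so the threshold lies between them. Triplicates can agree perfectly while all rounding upwards by the same amount. This is inherent in the series, but it is limited to less than twofold. Your cell-only, isotype and neuraminidase controls reasonably cover settling, nonspecific inhibition and sialic acid dependence.

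Your endpoint will therefore equal or, more likely, overestimate the true minimum by less than a factor of two, apart from ordinary reading variation. An endpoint of 1.25 µg/mL means a threshold above 0.625 and no higher than 1.25 µg/mL, expressed as the antibody solution you added. State that convention, because concentrations are halved during incubation with virus and quartered in the final 100 µL, where the same bracket is about 0.16 to 0.31 µg/mL. If the last dilution still inhibits, you have only an upper bound and should extend the series. Use finer steps within the bracket if you need to distinguish two antibodies that finish within a well of each other.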